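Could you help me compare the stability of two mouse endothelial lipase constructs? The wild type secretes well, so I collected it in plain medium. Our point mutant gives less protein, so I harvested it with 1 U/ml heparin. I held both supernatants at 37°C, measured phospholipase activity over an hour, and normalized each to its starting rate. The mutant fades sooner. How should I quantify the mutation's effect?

First repeat the comparison with heparin matched. That dose can shorten soluble human endothelial lipase's half-life by roughly 40%, and normalizing to starting activity cannot remove faster decay. The evidence is limited and may not apply to mouse enzyme, so test it directly.

Harvest both constructs without heparin, then split each into portions with and without 1 U/ml. Sample after 0, 5, 10, 20, 30 and 60 minutes at 37°C. Fit ln(activity) against time, excluding near-background readings, and calculate half-life as −ln(2)/slope. Attribute to the mutation only differences that persist at equal heparin.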